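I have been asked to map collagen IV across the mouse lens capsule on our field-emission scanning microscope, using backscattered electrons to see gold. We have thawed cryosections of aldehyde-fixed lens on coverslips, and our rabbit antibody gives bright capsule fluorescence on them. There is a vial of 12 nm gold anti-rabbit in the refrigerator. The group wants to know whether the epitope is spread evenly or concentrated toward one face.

What matters most is that the capsule is a dense, cross-linked basement membrane. A fluorescent secondary can get into places that a bulky gold conjugate probably cannot, so that vial could leave me with too few particles to read. Detecting them by backscatter does nothing to help them bind.

I will plan on three layers: rabbit primary, unconjugated goat anti-rabbit IgG, and 12 nm gold anti-goat IgG. The middle antibody may reach buried primaries and give the gold more numerous, more accessible sites. Goat serum would bind this gold, and bovine IgG might too, so I need IgG-free BSA.

My bench sequence is as follows, at room temperature unless noted.

1. I refix the sections in 4% paraformaldehyde for 20 minutes, wash, and quench with 50 mM glycine in PBS.
2. I block overnight at 4°C in 2% BSA/PBS.
3. I apply primary in blocking buffer overnight at 4°C, then give three 20-minute PBS washes.
4. I apply the bridge for two to three hours, starting at our fluorescent secondary's concentration, and wash again.
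5. I apply gold at about 1:15 in blocking buffer for two hours.
6. I give three 10-minute PBS washes and fix in 2% glutaraldehyde before preparing for imaging.

Support for bridging in matrix is narrow and qualitative, so I will run a two-layer section alongside. I will also titrate the bridge against no-primary and no-bridge controls, counting particles per length of capsule. An exposed surface antigen will help me tell bad reagents from poor access.

The extra antibody adds up to roughly 10–15 nm between epitope and particle, which is negligible across a capsule several micrometers thick.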